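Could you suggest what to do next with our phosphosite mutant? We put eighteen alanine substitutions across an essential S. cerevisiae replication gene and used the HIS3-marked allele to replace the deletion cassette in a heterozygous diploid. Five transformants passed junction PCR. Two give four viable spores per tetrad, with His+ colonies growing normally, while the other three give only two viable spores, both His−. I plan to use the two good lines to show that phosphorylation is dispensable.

Keep all five lines, because the three you would discard may hold the real mutant. An incoming allele can lose substitutions, possibly through recombination or repair using the wild-type chromosome, and still pass junction PCR. If eighteen alanines are lethal, choosing healthy spores selects for incomplete or rescued alleles.

First, sequence the full gene from His+ haploids of both healthy lines and score all eighteen codons. Double peaks would point to an additional wild-type copy.

Next, sequence the integrated allele in the other three diploids, using one primer in the marker and one beyond the far end of the gene so that you amplify only that copy. Those spores could also be dying for unrelated reasons.

If the survivors lack changes, rebuild on a centromeric plasmid with the native promoter, alongside a matching wild-type plasmid. Transform the original diploid, dissect, and see whether deletion spores carrying each plasmid live. Sequence any mutant survivors too.

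Claim dispensability only for sites confirmed in a growing haploid, and only under the conditions you tested.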